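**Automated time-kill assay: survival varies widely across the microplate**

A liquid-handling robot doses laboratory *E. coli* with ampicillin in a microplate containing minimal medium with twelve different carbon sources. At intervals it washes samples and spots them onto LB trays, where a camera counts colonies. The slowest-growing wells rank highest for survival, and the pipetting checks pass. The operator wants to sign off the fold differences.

Have the robot dilute washed samples into their own drug-free minimal media and count by most probable number. Rich agar can lose injured survivors of fast growth by tens of fold while sparing slow growers, which stretches the differences. Run at least three tenfold series per sample, out to sterile wells. Incubate until no new wells grow, convert positives with a most probable number table, and divide by pretreatment values obtained likewise. Evidence across strains is sparse, so compare spots with liquid counts for every carbon source before trusting them.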